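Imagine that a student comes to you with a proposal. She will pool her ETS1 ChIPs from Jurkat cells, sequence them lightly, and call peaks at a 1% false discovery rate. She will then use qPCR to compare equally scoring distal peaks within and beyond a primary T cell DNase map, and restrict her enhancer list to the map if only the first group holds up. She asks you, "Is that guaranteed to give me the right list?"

Tell her that it's a good plan, and that she should expect most of the retained peaks to validate, though not every one. Significance alone would serve her worse. About a quarter of the calls in this sort of experiment lie beyond the map, nearly all far from promoters, and they largely fail qPCR.

She may also lose some real sites, since a primary cell map could miss regions open only in Jurkat. Comparing it with a Jurkat map would settle that. And any peak that repeats in independent ChIPs and goes away when ETS1 is depleted stays in.

Why bother matching scores? Those outside peaks are probably mostly false, but if they're simply the faintest calls, a tougher threshold might do the same job. So she needs about ten pairs, covering the outside scores, in two new ChIPs. Passing means averaging at least twice the mean of two negative regions, after normalizing to input.

Should both groups mostly fail, or both pass according to score, she toughens the threshold. Should outside peaks often pass whatever their score, she changes maps or merely annotates. Should only inside peaks pass, she filters as proposed.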